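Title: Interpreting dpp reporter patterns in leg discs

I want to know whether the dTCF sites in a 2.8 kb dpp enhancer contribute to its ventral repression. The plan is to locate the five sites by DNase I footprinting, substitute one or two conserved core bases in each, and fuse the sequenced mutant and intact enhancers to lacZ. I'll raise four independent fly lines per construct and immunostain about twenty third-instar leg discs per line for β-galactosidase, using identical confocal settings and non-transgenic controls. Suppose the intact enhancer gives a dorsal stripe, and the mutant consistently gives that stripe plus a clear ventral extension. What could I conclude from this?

One or two substitutions per site might leave some dTCF binding, although changes to conserved core bases usually reduce affinity sharply. This would matter if the mutant looked normal, because you could not distinguish dispensable sites from ineffective mutations. Here the pattern changes clearly, so residual binding would only make you underestimate the sites' contribution.

The substitutions could also create an activator site or disrupt an overlapping site for another repressor. That would require a coincidental change with a specifically ventral effect, which is less likely than loss of binding at footprinted sites in the region where Wingless signals. Insertion effects are also an unlikely explanation, since the extension would have to arise in four independent mutant lines and none of the intact ones.

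You can conclude that the dTCF sites contribute to ventral repression of this enhancer in third-instar leg discs. The retained dorsal stripe shows that the enhancer still functions, and the result supports direct repression through dTCF downstream of Wingless. It does not tell you which of the five sites matter, or whether they account for all the ventral repression, but it answers the question you set.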